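A clear band on a stained gel marks the activity of the enzyme SOD1. When an EGFP-tagged version is made in mouse cells, it migrates so close to the host's enzyme that both activities are scored as one. Switching the tag to tdTomato moves the fusion clear.

Sequencing has its counterpart. Antiviral silencing RNAs are often counted by length, but during infection with the virus LCMV, other fragments, probably from viral mRNA ends, fall in the same range and inflate the tally. In each case the expected species receives credit for a neighbour. Use this in the following exercise.

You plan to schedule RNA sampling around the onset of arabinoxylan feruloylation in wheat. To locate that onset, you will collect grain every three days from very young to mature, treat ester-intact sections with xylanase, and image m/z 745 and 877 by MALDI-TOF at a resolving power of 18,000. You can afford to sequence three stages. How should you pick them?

The solution starts from the fact that onset is judged by a small signal at a fixed position, where any coinciding species will make the target seem present too soon. Mass here corresponds to gel mobility or read length. The neighbours are the M+2 isotopes of acetylated oligomers at 743 and 875, which lie only about 0.01 Da from the targets. Because young wheat is heavily acetylated, they can dominate both peaks. The onset would appear too early, or be obscured altogether, and you would sequence the wrong stages.

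As with SOD1, the cure is to move one species, although here you move the neighbour. Digest every stage with about 5 U/mL xylanase plus acetylxylan esterase, which shifts the interfering oligomers to other masses by removing their acetyls. Check that it spares ferulate, and set its dose on the youngest tissue, so that 743, 875 and the other 42 Da ladder peaks disappear. Then plot the feruloylated-to-nonferuloylated ratio against age, and pick stages just before, during and after its rise.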